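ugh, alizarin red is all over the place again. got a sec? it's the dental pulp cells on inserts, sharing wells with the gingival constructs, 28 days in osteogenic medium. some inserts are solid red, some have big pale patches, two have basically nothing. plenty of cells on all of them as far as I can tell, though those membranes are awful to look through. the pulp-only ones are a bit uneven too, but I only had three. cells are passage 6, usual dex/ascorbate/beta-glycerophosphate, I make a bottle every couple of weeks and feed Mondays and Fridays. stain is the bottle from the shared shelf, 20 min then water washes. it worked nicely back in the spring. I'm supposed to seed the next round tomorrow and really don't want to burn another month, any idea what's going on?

My best bet is borderline mineralization from tired medium. Ascorbate decays within days, and two tissues sharing a well makes that four-day gap worse. Passage 6 pulp cells may also be fading, and gingival cells can inhibit mineralization, though uneven controls suggest that isn't the whole story.

Today, check the stain is pH 4.1 to 4.3, or make fresh 2%, and restain a blank insert alongside a spring sample if you kept one. If the blank turns red, blame the bottle. Put DAPI on a patchy one too, since pores can pass for cells and late cultures peel. Bare patches mean detachment, so coat with collagen I and wash gently. An intact layer that stays pale points back to medium or cells.

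Go ahead tomorrow, with passage 3 or 4 cells and the spring serum lot if available. Induce at confluence, add fresh 50 µg/mL ascorbate and 10 mM beta-glycerophosphate at each feed, and feed both compartments Monday, Wednesday and Friday, checking for bubbles under the membranes.

Include six pulp-only inserts, pulp on plastic, a cell-free insert for background, and spares for alkaline phosphatase at day 7 to 10. If that hasn't risen over uninduced cells even on plastic, restart from an earlier vial and save three weeks. If only the co-cultures lag, you may have real gingival inhibition. Over 28 days, gingival fibroblasts might also get into even a 0.4 µm insert and pass for unmineralized pulp. That doesn't happen in every setup, so pair a construct with an empty insert and DAPI it at harvest. Cells there mean crossover (try fresh plates at each feed), though a clean one doesn't clear the rest.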